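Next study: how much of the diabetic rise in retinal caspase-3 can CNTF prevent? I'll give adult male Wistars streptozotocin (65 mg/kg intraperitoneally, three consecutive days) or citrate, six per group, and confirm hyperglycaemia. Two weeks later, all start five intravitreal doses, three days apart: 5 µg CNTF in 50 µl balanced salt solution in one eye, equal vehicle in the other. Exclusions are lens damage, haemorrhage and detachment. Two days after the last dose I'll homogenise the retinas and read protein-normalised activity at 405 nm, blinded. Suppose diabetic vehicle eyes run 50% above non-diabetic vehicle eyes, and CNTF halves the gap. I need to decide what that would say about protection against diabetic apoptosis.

On its face, activity goes from 100 to 150 with diabetes and back to 125 with CNTF, suggesting 50% protection. That requires the vehicle eyes to represent otherwise undamaged retinas, so the injections matter.

A rat's vitreous holds only roughly 50 µl at most, and usual injections are 2–5 µl. My 50 µl would add at least a whole vitreous volume, five times over. Either much of it refluxes, leaving the dose unknown, or pressure rises enough to interrupt retinal perfusion and damage tissue. Probably both will happen. Many eyes would meet my exclusions, and those remaining could still have ischaemic injury, which itself activates caspase-3.

Giving equal vehicle doesn't rescue the comparison. Diabetic retinas may tolerate pressure injury differently, so the 50% excess could reflect greater vulnerability to the injections. CNTF could then reduce that injury without affecting diabetic apoptosis. Blinding and protein normalisation cannot separate these explanations.

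I should deliver the dose in about 2–5 µl, check that pressure recovers, and add uninjected diabetic and non-diabetic eyes to measure the diabetic rise directly. I should also recheck the streptozotocin schedule, since 65 mg/kg is normally a single dose and three could cause heavy losses.

As designed, the result would show only that CNTF lowers caspase-3 activity in repeatedly injured diabetic eyes. It would not establish that CNTF prevents half of diabetic apoptosis, so the volume must change before I start.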